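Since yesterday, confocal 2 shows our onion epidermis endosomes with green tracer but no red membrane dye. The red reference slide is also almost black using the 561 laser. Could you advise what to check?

The fault is almost certainly in the microscope, since the reference slide is dark too. My best bet is that the 561 light isn't reaching the sample, followed by a changed detection setting. To separate these, scan with only the 561 at your usual power and watch the transmitted light detector, then repeat with the 488 for comparison. A power meter at the objective also works. Don't look into the beam.

If the 488 gives a transmitted image and the 561 doesn't, the problem is excitation. The 561 is usually a separate laser, so check its switch or key, confirm that it is enabled in the software, and allow ten minutes to warm up. Check that the main beam splitter includes 561, then try a full shutdown and restart. If it stays weak, the laser, its power control or its fibre coupling probably needs an engineer.

If the 561 transmitted image is normal, look at detection. Reload the settings from a good image taken before yesterday, and check the emission window, gain and pinhole (about 1 Airy unit). See whether the red detector has shut off after an overload, which bright reference slides can trigger. If your system allows, send the red emission to the detector that works for green. A restored signal points to the original detector or its filter.

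You may be able to carry on meanwhile. If your dye is FM4-64, it excites well at 488 or 514 nm, so collect at about 640 to 750 nm, with a sample containing only green tracer to check bleed-through. Onion bulb epidermis has essentially no chlorophyll to interfere. Just don't pool those intensities with earlier data. For a dye that needs 561, move to another confocal.

Send the facility manager the slide images, any error messages and the time it last worked, and ask about power cuts or servicing. Leave your staining protocol alone until the slide is bright again.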